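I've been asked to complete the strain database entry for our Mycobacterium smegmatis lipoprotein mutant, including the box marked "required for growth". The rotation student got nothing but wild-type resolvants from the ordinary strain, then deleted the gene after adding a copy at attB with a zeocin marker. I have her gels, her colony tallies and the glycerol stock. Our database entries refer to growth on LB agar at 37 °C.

I can't tick that box yet. She showed that the mutant is hard to isolate, but nobody has tested whether it grows. Perhaps it just loses to its siblings or tolerates sucrose badly. Her stock lets me bypass both hurdles by trading the attB copy for an empty vector.

Once I've confirmed the native deletion, I'll do two transformations with equal DNA: our kanamycin attB vector alone, and the same backbone with the lipoprotein gene. Both go on LB at 37 °C with only kanamycin, and I'll wait for stragglers. I want colonies that have become zeocin sensitive, because those with both markers probably retain the gene. PCR and a Southern must show no intact copy in any null.

Then I'll compare confirmed swaps per microgram. Roughly equal numbers mean I enter "no" and freeze the knockout she was after. Success with only the gene-bearing backbone justifies "yes". Very rare nulls get sequenced for suppressors, and two failed transformations mean trying regulated depletion. Today I'll enter her tallies and "undetermined".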